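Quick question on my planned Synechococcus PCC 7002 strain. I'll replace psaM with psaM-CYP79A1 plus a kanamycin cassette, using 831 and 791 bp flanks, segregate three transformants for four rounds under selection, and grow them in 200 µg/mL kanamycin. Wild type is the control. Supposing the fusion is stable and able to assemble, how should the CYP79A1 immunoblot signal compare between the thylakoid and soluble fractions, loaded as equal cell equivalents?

I'd expect the signal to be mostly in the thylakoid fraction. PsaM is a small membrane-spanning subunit of photosystem I, so a stable fusion that assembles will carry CYP79A1 into the thylakoids with it.

What could undo that? PCC 7002 carries several genome copies, and kanamycin resistance doesn't require all of them to be modified, so leftover native PsaM could compete for places in photosystem I. Four rounds under selection make much carryover unlikely, though, since psaM is dispensable, and PCR across the locus will show it. More to the point, competition would only change your fractionation if the displaced fusion became soluble. It would still have its hydrophobic membrane helix, so it should stay in the membrane. Fewer modified copies could weaken the band, but wouldn't move it to the supernatant.

So the first expectation holds. At equal cell equivalents, all three transformants should give a clear thylakoid band, roughly 3 kDa larger than the CYP79A1 portion alone, with little or nothing in the soluble lane and no specific band in wild type.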